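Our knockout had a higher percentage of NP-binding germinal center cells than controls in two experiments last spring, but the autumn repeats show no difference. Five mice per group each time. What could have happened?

My best bet is that the spring result overestimated a small or absent effect. NP-binding frequencies vary widely between mice, and groups of five can both exaggerate and miss differences. Still, seeing it twice justifies checking, in this order:

1. Sampling noise could explain it. Plot every mouse by experiment and analyze all four together, with experiment as a blocking factor. Look for one or two animals driving the result, and compare absolute numbers too.

2. The immunization may have changed. Antigen lot, NP ratio, alum preparation and harvest day all affect the response. A denser conjugate can let NP binders dominate in both genotypes, hiding a difference in competition. Restore the spring conditions where you can. If the lots differ and your carrier is OVA, pilot about three and nine NP per OVA so each specificity dominates once, then compare NP to OVA binder ratios between genotypes on day 8.

3. The stain may have drifted. Aging NP-PE loses dim cells, and a different conjugation ratio detects a different affinity range. Regate all files blind, and compare your probe with a fresh vial.

4. The mice may differ. Check age, sex, breeders and room, regenotype, and use cohoused littermates.

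The quickest clue is which group moved. If controls rose or both groups shifted, suspect conditions. If only the knockouts fell, check genotypes and spring outliers.

If nothing turns up, run one decisive experiment sized from the pooled variance, probably 10 to 15 per group, with NP affinity ELISAs alongside. If that is negative, I would drop the phenotype.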